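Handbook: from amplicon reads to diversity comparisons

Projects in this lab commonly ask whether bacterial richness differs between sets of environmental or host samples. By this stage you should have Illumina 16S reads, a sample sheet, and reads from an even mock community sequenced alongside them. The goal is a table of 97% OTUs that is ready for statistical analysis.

1. Screen out PhiX and other non-16S reads, then cluster and check chimeras with UPARSE or mothur. Avoid QIIME 1 uclust, which can add hundreds of false OTUs.

2. Exclude OTUs with fewer than three reads overall and, as a conventional starting point, those below 0.005% of total reads. Many errors are rare.

3. Record each library's richness at several surrounding cutoffs, blind to group. Lower the cutoff if it excludes credible OTUs abundant in a few samples, a risk that grows with study size.

4. Never increase it simply to obtain the mock's expected count. Abundant mock members withstand filtering that removes real, rare taxa from natural samples.

5. Verify the mock's members and examine its surplus. Reference mosaics signal chimeras, and sequences shared with other libraries suggest contamination. If richness remains several-fold high, trace contamination and change pipeline, since harder filtering leaves the cause untouched.

6. Count foreign reads in the mock, because leakage makes trace detections doubtful.

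7. Rarefy and repeat comparisons across cutoffs, since richness estimates depend on processing.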